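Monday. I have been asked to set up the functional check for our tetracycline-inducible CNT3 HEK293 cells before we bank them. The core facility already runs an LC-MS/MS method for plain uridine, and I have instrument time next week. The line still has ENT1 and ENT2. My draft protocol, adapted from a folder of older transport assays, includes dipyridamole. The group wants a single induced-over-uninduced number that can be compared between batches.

Since they want a ratio, I need to protect the denominator. My draft assumes that blocking both ENTs lowers the control. But the instrument also sees the cells' own uridine, and closing the exits may keep that inside. The mechanism is untested, but dipyridamole can lift the control so much that the ratio roughly halves even as the induced signal improves.

I'll make 50 nM nitrobenzylthioinosine (NBMPR), which blocks just ENT1, my provisional choice. Evidence for that comes from one cell system, so I'll run it beside 5 µM dipyridamole and no inhibitor. Each arm gets induced and uninduced triplicates, plus its own blanks without uridine.

My buffer will be 125 mM NaCl, 25 mM HEPES-NaOH at pH 7.4, 5.6 mM glucose, 4.8 mM KCl, and KH₂PO₄, CaCl₂ and MgSO₄ at 1.2 mM each. I'll plate on polyornithine-coated 60 mm dishes, with extras for protein. After at least 20 minutes in 4 mL buffer at 37 °C, I'll switch to 2 mL warm buffer with 10 µM uridine and that arm's inhibitor. Ten minutes later come four 4 mL ice-cold washes and lysis in 1 mL methanol.

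I'll express everything in pmol/min/mg protein and pick the arm with the best induced/uninduced ratio, however tempting a bigger absolute gap looks. If dipyridamole lifts the blank, that points towards retained uridine. I won't subtract blanks for the ratio, because they could be half my control and I'd be dividing by a small, noisy remainder.

Should anyone want actual transport, I'll confirm linear uptake and report clearance as (induced rate − uninduced rate)/substrate concentration. Our pass mark will come from batches we know are good. I'll also mark the protocol as valid for uridine only. Gemcitabine has essentially no blank and can do best with dipyridamole, so a new substrate means a new comparison.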